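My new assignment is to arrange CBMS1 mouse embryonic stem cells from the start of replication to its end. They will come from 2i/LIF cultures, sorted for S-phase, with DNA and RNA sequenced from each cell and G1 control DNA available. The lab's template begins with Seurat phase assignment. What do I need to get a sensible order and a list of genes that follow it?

I mustn't let the template filter by phase. Scored alone, these replicating cells mostly come out G1, with sparse S and G2/M calls marking early and late S.

One workable route starts from about four million DNA reads per cell in 40–80 kb bins. I'll call replication by copy number against the G1 controls, omitting X and abnormal chromosomes. For cells 10–90% replicated, I'll fit each gene's log expression against percentage replication with a generalized additive model, taking markers at a false discovery rate of 0.05. DNA will set my order.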